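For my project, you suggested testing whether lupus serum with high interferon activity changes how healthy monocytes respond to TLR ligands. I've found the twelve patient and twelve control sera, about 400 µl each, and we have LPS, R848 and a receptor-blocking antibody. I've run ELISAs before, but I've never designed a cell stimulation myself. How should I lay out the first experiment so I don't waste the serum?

Start with a small pilot on one healthy donor's monocytes, and save the full panel until the conditions work. First, using spare healthy serum, titrate LPS (0.1 to 10 ng/ml) and R848 (0.1 to 3 µg/ml) to find roughly half-maximal doses, so that you can see changes in either direction. Check that your antibody, assuming it targets IFNAR, blocks CXCL10 induction by 1,000 U/ml IFN-α.

Plate 50,000 monocytes per well in a 96-well plate, in a final 100 µl of RPMI with 10% test serum, so each well costs 10 µl. Add blocker or isotype control, typically at 5 to 10 µg/ml, 30 minutes before the serum. Incubate overnight, add the ligand in a small volume, and collect supernatants about 18 hours later for TNF and IL-6 ELISAs. Keep the overnight interval fixed, since type I interferon may raise TNF when given well before a stimulus yet lower it when given alongside. This is uncertain for human monocytes, so try IFN-α on both schedules during your titration, which costs no patient serum.

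For the pilot, use two patient sera with high interferon activity and two controls. Test no ligand, LPS and R848, each with blocker or isotype, in duplicate. That takes twelve wells and about 130 µl per serum, allowing for pipetting. Include spare healthy serum with and without IFN-α as your positive control. The wells without ligand matter because lupus serum can contain or induce cytokines itself. If interferon activity is unknown, first screen 20 µl of each serum for induction of MX1 or IFIT1 by qPCR.

A patient effect that shrinks with blockade points to type I interferon. If it persists, consider immune complexes or medication, particularly steroids and hydroxychloroquine, which can dampen these responses. Then run all 24 sera with the more informative ligand. At about 90 µl per run, even the pilot sera will stretch to two more donors. Mix patients and controls on every plate, and fill the edge wells with PBS.

At the first thaw, divide the sera into single-use aliquots, and skip heat inactivation, which can reduce interferon activity. Find your ELISA dilutions using the titration supernatants, since IL-6 often needs twentyfold or more.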